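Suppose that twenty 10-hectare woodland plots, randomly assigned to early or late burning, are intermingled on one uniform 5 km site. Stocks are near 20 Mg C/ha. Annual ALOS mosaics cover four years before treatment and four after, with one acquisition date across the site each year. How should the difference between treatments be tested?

Radar saturation can be dismissed at such low stocks.

The use of a stitched product raises another question, because pieces recorded on different days can differ for reasons unrelated to vegetation. In regional mosaics, this creates stripes that moisture regression may miss, and unusual path combinations must be downweighted.

Stripes can separate plots only if a join runs between them. Here every plot shares each year's acquisition, so a path's offset falls on both treatments alike.

The standard analysis therefore applies. Average each plot's backscatter within each period, convert to biomass, and subtract. Compare the two sets of ten changes with a two-sample t-test, treating plots as replicates, and report the treatment difference with its confidence interval.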